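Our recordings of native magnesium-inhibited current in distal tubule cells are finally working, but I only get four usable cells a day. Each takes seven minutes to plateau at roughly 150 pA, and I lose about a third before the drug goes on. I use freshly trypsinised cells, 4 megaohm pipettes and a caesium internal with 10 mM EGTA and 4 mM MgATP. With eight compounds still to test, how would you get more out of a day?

Take the MgATP out of your internal first. At 4 mM it inhibits the current directly and supplies free magnesium, which EGTA barely buffers. Distal tubule cells are rich in TRPM6, but expect that to give only partial protection against MgATP. Removing it should give you a larger current sooner, with fewer cells lost while waiting. The amplitude could double or more, though you'll need to measure the gain in your cells.

1. Replace the MgATP with 5 mM EDTA, readjusting pH and osmolarity. Alternate old and new internals for a day, comparing amplitude, time to plateau and survival.
2. Drop to 2 to 3 megaohm pipettes if the cells tolerate them, since lower access resistance speeds magnesium washout.
3. Shorten the trypsin step and allow an hour or two of recovery on coated coverslips. If seals still fail, try Accutase or overnight plating.
4. Omit bath magnesium but keep 1 to 2 mM calcium, because divalent-free solution destabilises seals.
5. Screen each compound at one concentration in three or four cells, saving concentration-response curves for hits. Test a second compound in the same cell only after full washout, vary the order, and finish with 10 µM NS8593 to define the blockable current.

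Include a few vehicle recordings, since rundown can pass for block. If it becomes troublesome, try 1 mM MgATP without EDTA. Keep one internal across all eight compounds, then retest hits in your original solution, because potency can depend on intracellular magnesium and anything acting through a kinase could be missed without ATP.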